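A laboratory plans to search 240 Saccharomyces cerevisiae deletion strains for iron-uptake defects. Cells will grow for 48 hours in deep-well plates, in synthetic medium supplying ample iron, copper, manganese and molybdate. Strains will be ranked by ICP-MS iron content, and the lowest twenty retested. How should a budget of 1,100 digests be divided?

Any allocation assumes that the ranking tracks the defect, yet the quantity ranked is under homeostatic control. Regulation can absorb a fault, and replication cannot recover a difference that has been absorbed. True uptake mutants may therefore sit in the middle of the iron ranking and never be retested.

What can change, for unknown reasons, is molybdenum. It can rise in these mutants while iron and the other transition metals stay level. Support for that profile is slim, and low iron or copper occurs in other conditions, so all three signals should count.

Spend 20 digests on four cultures each of wild type, iron-limited wild type, and FET3, FTR1 and CTR1 deletions, checking that Mo rises. Spend 960 on multi-element profiles in quadruplicate. After correcting for biomass and plate, select Mo above roughly Z = 3.5, or Fe or Cu below −3.5. Regard high Mo provisionally as iron deficiency, direct or through copper shortage, unless low K and Mn point to mitochondria. Keep the remaining 120 digests for testing whether added iron or copper restores normal Mo.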